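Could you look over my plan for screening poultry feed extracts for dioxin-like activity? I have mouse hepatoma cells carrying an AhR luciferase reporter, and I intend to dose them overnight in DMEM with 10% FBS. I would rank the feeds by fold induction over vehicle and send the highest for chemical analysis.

Check your medium first. In one HepG2 AhR reporter line, four hours in dark-stored, serum-free DMEM gives roughly 200–300 times the PBS signal, and FBS suppresses this unpredictably. Mouse cells dosed overnight may differ.

On two days, compare fresh medium with calcium- and magnesium-free PBS or pure adult human serum for four hours, running vehicle and a known agonist in triplicate. Keep your medium if its baseline stays comparably low and induction is good both times. Otherwise, screen for four hours in whichever fluid repeatably gives greater fold induction. Since fluids can reverse rankings, submit the feeds that a second fluid and Cyp1a1 mRNA confirm.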